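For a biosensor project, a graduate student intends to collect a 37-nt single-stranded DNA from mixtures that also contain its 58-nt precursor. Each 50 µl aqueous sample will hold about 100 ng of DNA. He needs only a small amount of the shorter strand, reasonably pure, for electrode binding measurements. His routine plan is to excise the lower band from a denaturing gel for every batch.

Because he can spare material, two bead steps could replace that gel. Conventional SPRI conditions won't tell these strands apart, so he needs to control isopropanol at 7.5% PEG.

First he should add 101 µl of SPRIselect suspension containing 20% PEG and 119 µl of isopropanol. At this level, 44%, the beads remove essentially all the precursor. He then transfers the supernatant and adds 133 µl of fresh suspension and 222 µl of isopropanol, reaching 54.5%. Washing and eluting those beads should give about a third of the 37-mer, almost pure. Starting at 38% instead saves nearly all of it but lets through about a third of the precursor.

Why does the first step control purity? Capture depends steeply on length and isopropanol, with half of the 58-mer bound near 39% and half of the 37-mer near 48%. Precursor that escapes the first beads is caught by the second.

He should check each strand alone with his reagents at 41%, 44% and 47% by fluorometry. If a trace of the final eluate then shows enough short strand and little precursor, he should switch to beads.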